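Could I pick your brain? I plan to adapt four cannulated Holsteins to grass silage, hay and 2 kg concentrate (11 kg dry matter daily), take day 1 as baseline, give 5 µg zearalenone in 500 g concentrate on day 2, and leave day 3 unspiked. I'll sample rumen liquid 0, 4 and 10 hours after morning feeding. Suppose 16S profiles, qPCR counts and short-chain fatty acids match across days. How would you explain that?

Let's write down what actually differs between the days. We add 5 µg of zearalenone to 11 kg of dry matter, which raises the dietary concentration by about 0.45 µg/kg. In roughly 100 litres of rumen contents, that gives 50 ng/L, or about 0.16 nM, before any binding or metabolism.

Now we look at the supposedly unexposed days. Silage, hay and cereal concentrates commonly carry zearalenone from Fusarium, roughly a few to tens of micrograms per kilogram. Just 0.45 µg/kg would equal our dose. At an illustrative 10 µg/kg, the cows already eat 110 µg daily, so we would be comparing 110, 115 and 110 µg. We might hope that the background cancels, but a 5% increment is within ordinary variation in feed, and the microbes have met that background throughout adaptation.

Could the rumen be protecting itself by converting zearalenone to zearalenols? That conversion does occur, but we would need a meaningful challenge before invoking it, and these readouts do not measure it. Even with perfectly clean feed, a subnanomolar pulse is unlikely to shift community composition or fermentation within ten hours.

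So we would explain the match as an almost absent exposure contrast: a tiny dose, probably swamped by the ration. It would not show that the rumen tolerates zearalenone. First, let's check whether 5 mg was intended, since that gives about 0.45 mg/kg, near the European guidance value for dairy feed. Then we should assay each feed by LC-MS/MS, choose a dose well above background, and confirm that zearalenone and its metabolites rise in rumen liquid.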